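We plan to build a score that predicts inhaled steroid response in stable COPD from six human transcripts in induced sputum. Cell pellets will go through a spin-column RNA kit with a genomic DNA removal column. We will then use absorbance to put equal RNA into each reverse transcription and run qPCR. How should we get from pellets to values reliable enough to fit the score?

Vortex each million cells for 5 minutes in RNeasy Plus Mini lysis buffer with mixed 0.5 and 1.0 mm ceramic beads. Spin at 12,000 × g for 1 minute, pass the supernatant through that kit's gDNA eliminator, and purify without DNase.

The need follows from how your numbers arise. Sputum contains bacteria, and their DNA survives standard extraction despite the column, probably sheltered in cells that resist lysis. Absorbance counts it as RNA, so equal measured inputs can hold unequal amounts of template, and human-specific controls reveal nothing. The beads make this DNA undetectable by endpoint PCR and give lower Ct values than repeated DNase. They do not clear it with TRIzol, Direct-zol or TriPep. Bacterial RNA still contributes to absorbance, so normalise to human reference genes.

Test untranscribed RNA with universal bacterial primers and a polymerase screened without template, including an extraction blank and a spiked aliquot. If the blank amplifies, trace the contamination. If a sample amplifies with clean blanks, add DNase. If only the spike amplifies, measure the transcripts and fit your score.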